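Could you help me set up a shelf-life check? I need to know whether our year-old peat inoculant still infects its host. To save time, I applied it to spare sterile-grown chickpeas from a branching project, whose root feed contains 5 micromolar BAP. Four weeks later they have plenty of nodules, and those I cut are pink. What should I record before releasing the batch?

Hold the batch until you have seen infected cells. BAP can give chickpeas pink pseudonodules with peripheral vascular bundles and no rhizobia, so even dead inoculant could pass your check.

Take structures at random from each plant, including pink ones, and stain central sections with 0.05% toluidine blue at pH 4.4. Record the fraction containing large central cells with dark purple interiors, disregarding stained walls. The evidence for this mimicry is limited, so compare uninoculated plants on the same feed with BAP-free plants given fresh inoculant.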